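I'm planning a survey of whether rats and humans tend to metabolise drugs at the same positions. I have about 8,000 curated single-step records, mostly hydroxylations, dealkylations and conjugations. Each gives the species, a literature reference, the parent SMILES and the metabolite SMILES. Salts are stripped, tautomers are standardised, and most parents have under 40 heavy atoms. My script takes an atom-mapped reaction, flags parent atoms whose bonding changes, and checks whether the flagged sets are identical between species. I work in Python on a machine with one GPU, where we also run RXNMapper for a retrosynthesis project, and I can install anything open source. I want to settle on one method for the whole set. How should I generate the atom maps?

Look at what your records contain. Each has one parent and one metabolite, usually differing by an added oxygen, a lost alkyl group or an attached conjugate. Most of the skeleton survives unchanged, so mapping largely means laying one structure over the other and seeing what is left over.

RXNMapper is tempting because it is already running. However, it learned from synthetic patent reactions, and your records omit the cofactors that supply the new atoms. It would probably map most of them correctly, but nothing forces it to preserve the unchanged skeleton. A stray swap would flag extra atoms, and your test of identical sets would turn that into a species difference.

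A maximum common substructure search aims directly at preserving that skeleton. Its usual weakness is speed, but closely related pairs with parents under 40 heavy atoms should mostly be quick. It also struggles with rearrangements and with joining several reactants, which should be uncommon here. A large glucuronide is little trouble, because the parent still fits inside it, and your standardisation has already removed most spurious differences from salts and tautomers.

Symmetry needs more care, whichever mapper you use. The two ortho carbons of an ordinary phenyl group are the same metabolic site, yet they have different indices. Comparing raw indices could therefore create disagreement where there is none. Cleavages also need a consistent convention, so flag the atoms at the broken bond rather than every atom in the departing fragment.

I would generate all the maps with RDKit's maximum common substructure search, matching elements exactly, allowing bond orders to differ and permitting partial ring matches. Among tied matches, take the one with the fewest bond and hydrogen changes. As one precaution, convert flagged atoms to symmetry classes on a single canonical parent before comparing species. As the other, inspect about a hundred maps across reaction types, together with any timeouts or unresolved ties. I am fairly confident that this will map the great majority correctly, with the remaining errors concentrated in rearrangements and small cleavage products.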